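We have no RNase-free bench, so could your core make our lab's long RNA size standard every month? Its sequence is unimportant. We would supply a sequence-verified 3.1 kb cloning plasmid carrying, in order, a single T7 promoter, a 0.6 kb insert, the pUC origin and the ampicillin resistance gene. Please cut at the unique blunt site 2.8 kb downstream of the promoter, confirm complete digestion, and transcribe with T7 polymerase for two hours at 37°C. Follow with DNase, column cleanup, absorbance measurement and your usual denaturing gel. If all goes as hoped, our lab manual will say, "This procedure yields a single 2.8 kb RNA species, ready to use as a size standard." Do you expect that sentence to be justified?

A single 2.8 kb product requires one start site, one template end, and a polymerase that reliably travels between them. The single T7 promoter provides the first. Confirmed complete digestion provides the second and excludes long transcripts from circular plasmid, while the blunt cut avoids the spurious initiation associated with 3′ overhangs. Length itself is no obstacle, since T7 polymerase readily makes much longer RNAs, and degradation during preparation would show on the denaturing gel.

What remains is the sequence being crossed. The insert accounts for only 0.6 kb, so about 2.2 kb of the transcript comes from the backbone, including the pUC origin. Although the sequence is unimportant to the user, it matters to the polymerase. This origin works through highly structured RNAs and contains strong hairpins, T-rich tracts and a region where nascent RNA can remain paired with the template. T7 polymerase can pause or release at such features, particularly at a hairpin followed by a run of uridines, even where no dedicated T7 terminator is annotated.

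Some polymerases are therefore likely to stop within the origin, giving shorter RNA alongside the full-length run-off product. The fraction is unmeasured and depends on orientation and reaction conditions, but even a modest second band would contradict the claim of a single species.

The later steps would not correct this. DNase removes the template, a cleanup column retains both long RNAs, and absorbance adds them together. The gel would reveal an extra band without removing it. Cutting before the origin would sacrifice the required length, and gel purification would add work every month. Since any sequence will do, changing the template once is the simpler remedy.

The sentence should not be expected to hold for this plasmid. The template should instead carry 2.8 kb of ordinary coding sequence, free of origins and terminator-like motifs, between the T7 promoter and the blunt site, with the sentence entering the manual once the first batch shows a single band of that size.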